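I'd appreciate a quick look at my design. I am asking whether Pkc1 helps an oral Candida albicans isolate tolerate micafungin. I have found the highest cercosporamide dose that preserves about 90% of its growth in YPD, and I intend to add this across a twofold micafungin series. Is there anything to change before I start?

The usual approach is to use cercosporamide for its selectivity, and its weakness is that it can give false negatives with terbinafine. Your partner drug is micafungin, which it does enhance, so go ahead as planned.

Run the series with and without your chosen dose for 48 hours at 30°C. Divide each blank-corrected OD600 by the matching micafungin-free control, then find the lowest concentration giving 80% inhibition in each series. A lower value with cercosporamide supports a role for Pkc1 in this isolate's tolerance.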